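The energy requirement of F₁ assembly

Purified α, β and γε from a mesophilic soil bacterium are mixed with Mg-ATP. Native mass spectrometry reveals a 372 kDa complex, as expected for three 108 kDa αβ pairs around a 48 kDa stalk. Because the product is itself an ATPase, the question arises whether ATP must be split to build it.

Testing only AMP-PNP can falsely implicate hydrolysis. Incorporation of the third pair appears sensitive to small differences between ligands, so this analogue may yield only α₂β₂γε, here 264 kDa, although ADP and ATPγS complete the ring.

Run all three beside ATP and a nucleotide-free control, using 2 mM each of nucleotide and MgCl₂ during both assembly and measurement. At identical settings, look for 372 kDa in every sample. Complete rings with ADP show that ATP hydrolysis is dispensable. Results vary among laboratories, so establish the pattern for each enzyme.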